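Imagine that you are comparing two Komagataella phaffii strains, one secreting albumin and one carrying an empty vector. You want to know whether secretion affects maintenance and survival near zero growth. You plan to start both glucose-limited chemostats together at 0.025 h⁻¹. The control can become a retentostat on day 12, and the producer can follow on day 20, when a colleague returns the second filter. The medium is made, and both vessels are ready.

Start the producer eight days later, so that both strains spend the same twelve days in the chemostat. Multiply 0.025 by 288 hours and you get about seven volume changes. Confirm steady state there, and switch. Give that phase a deadline as well as a minimum.

Now, you may object that anything past five volume changes is equivalent. But that rule tells you when the old medium has washed out. You may add that eight days is only about seven generations, hardly enough for a mutant to take over. True, yet that doesn't show the cells will cope equally when glucose gets scarcer. In this yeast, waiting a week or so can leave you with almost twice the maintenance, poorer survival and less biomass from your sugar. On your original schedule, you could have blamed all of that on albumin.

We don't know the mechanism, and the evidence is too slim to call twelve days an optimum. If you need more flexibility, first run replicates of your own strain at two or more durations.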